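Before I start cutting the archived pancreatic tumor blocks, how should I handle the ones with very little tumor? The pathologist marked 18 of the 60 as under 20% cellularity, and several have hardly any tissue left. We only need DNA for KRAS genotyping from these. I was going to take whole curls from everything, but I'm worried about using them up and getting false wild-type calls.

For those 18, I'd macrodissect from unstained slides and use droplet digital PCR, keeping whole curls for the tumor-rich blocks with tissue to spare. At 20% cellularity, a heterozygous KRAS mutation makes up only about 10% of alleles, which Sanger sequencing can easily miss.

Have the pathologist circle the richest areas on the existing H&E and estimate cellularity within them. Cut each block in one session with minimal facing, taking one fresh H&E and about five to eight sections at 5 to 10 µm on uncharged slides. Use a new blade for each block, since a sensitive assay will also detect carryover. Laser capture is worth the effort only when glands are too scattered to scrape.

For the nearly exhausted blocks, first ask about other blocks, spare slides or an earlier clinical KRAS result, and check how much the archive requires you to leave. Try the whole procedure on a few plentiful cases, then start with two or three 5 µm sections from the scarce ones. Old stained slides or cytology smears are a fallback if you get permission and scan them before scraping.

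Use an FFPE extraction kit with uracil-DNA glycosylase treatment, because fixation artifacts can mimic G12D and G13D. Elute in 20 to 30 µL, quantify by Qubit, and aim for 10 to 20 ng per reaction. Run a no-template control, normal FFPE DNA to set the background, and a 1% mutant control. Many screening kits cover only codons 12 and 13, so follow negatives with codon 61. Deep amplicon sequencing with molecular barcodes is better if you have DNA for only one test.

Set your calling rule beforehand. I'd call wild type only with roughly 1,000 or more amplifiable copies and a detection limit well below half the tumor fraction, and report other negatives as indeterminate. About 90% of pancreatic ductal adenocarcinomas carry KRAS mutations, so wild-type calls clustering among these 18 would point to missed mutations.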